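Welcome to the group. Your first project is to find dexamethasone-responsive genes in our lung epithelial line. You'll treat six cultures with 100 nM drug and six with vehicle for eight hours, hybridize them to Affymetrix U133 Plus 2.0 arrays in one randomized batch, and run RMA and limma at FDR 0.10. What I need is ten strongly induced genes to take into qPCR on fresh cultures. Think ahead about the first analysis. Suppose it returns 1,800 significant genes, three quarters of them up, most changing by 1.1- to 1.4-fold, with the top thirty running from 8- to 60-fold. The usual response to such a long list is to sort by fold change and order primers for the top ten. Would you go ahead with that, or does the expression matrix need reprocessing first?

The long, lopsided list deserves a thought, so let's see whether anything behind it could reach our top ten. RMA forces all arrays to share one intensity distribution, and if dexamethasone raises many more transcripts than it lowers, that can shift unchanged genes slightly. Suppose the entire 1.1- to 1.4-fold crowd were an artifact. That would be a bias of up to half a log2 unit, while our candidates sit at three to six units. Taking all of it off an eightfold gene still leaves nearly sixfold induction. RMA also tends to compress fold changes, which works in our favor.

Could one bad array create a winner? To raise the mean of six arrays by three log2 units, it would have to be off by eighteen, more than the scanner's whole range. A lesser outlier could shuffle the ranking, but we only need ten strong genes, in any order. A processing difference between groups is also a poor explanation, since we randomized within one batch.

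An FDR of 0.10 allows for roughly 180 false calls, but we expect those mainly near the significance threshold. Sorting by fold change can promote noisy, dim probe sets, yet RMA damps that noise and these have already passed limma. If a gene starts at background, its exact ratio will be uncertain while its induction remains clear. Nor is the biology surprising, since eight hours of glucocorticoid allows both large direct responses and many small secondary ones.

What those numbers don't tell us is whether ten rows represent ten genes. This array often has several probe sets per gene, and some map ambiguously, so as we go down the list we should skip duplicates and any without a clear gene assignment.

Let's order primers for the top ten distinct induced genes, without reprocessing. I'm very confident that reprocessing would give us much the same candidates, and I expect most or all to confirm in fresh cultures.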